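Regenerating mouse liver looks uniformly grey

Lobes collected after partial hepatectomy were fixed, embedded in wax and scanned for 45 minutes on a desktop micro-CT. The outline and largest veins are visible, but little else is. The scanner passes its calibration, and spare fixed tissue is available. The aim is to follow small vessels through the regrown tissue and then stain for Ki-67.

**Likely cause:** Wax-filled spaces look much like tissue to X-rays, so noise and movement easily conceal them. Adding eosin alone may not cure this.

**First remedy:** Keep the sample unstained in paraffin, reduce it to a thin core and scan overnight or longer. Apply drift correction and phase retrieval, which together can bring out cellular detail. This works better in some laboratories than others, and liver may resist it, so test your result against histology of the core.

**If contrast is still poor:** Freeze-dry the spare tissue to fill its spaces with air. Treat it with acetic acid, wash with PBS and then ultrapure water, dehydrate through ethanol, snap-freeze and lyophilise until its weight stops falling. Scan it dry, firmly mounted and enclosed. You should be able to track sinusoids through successive slices. Afterwards, rehydrate and wax-embed for H&E and antibodies.

**Cautions:** Lengths may fall by a third and volume by about 70%, although the architecture is mostly retained. Validation is scant, so confirm mouse morphology and Ki-67 labelling on an adjacent, routinely embedded piece.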